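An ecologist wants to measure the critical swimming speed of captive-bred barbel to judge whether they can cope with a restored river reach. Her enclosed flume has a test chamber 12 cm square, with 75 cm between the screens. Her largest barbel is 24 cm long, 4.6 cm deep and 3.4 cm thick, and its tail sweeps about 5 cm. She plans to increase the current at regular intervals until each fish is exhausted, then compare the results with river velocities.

Question 1. Is this chamber likely to show what the barbel can do?

Answer. It may well understate it. The largest body has a cross-section of A = π × 4.6 × 3.4 / 4 = 12.3 cm². Dividing by 144 cm² gives a blockage of 8.5%. Being under the accepted 10%, with a chamber over twice the tail sweep, offers no guarantee. At such blockage she risks losing a fifth or more of the speed, probably because flow accelerates unevenly along the fish and because confined fish rely on faster beats and bursts instead of broader strokes.

Question 2. Should she correct the readings or change the chamber?

Answer. She should change the chamber. The solid-blocking factor, 1 + 0.4(L/T)b^1.5, uses body length L, maximum thickness T and fractional blockage b. Here it is about 1.07, which would close only a fifth to a quarter of such a gap.

Comparison with a river calls for absolute values, so she should select b = 0.02. The internal side is √(A/b) = √(12.3/0.02), which rounds up to 25 cm. If money or pumping capacity rules that out, a ceiling of 0.05 gives 16 cm. She also needs four body lengths, or 96 cm, between screens, since a chamber only about three lengths long can itself remove a tenth or more.

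Question 3. How could she tell whether the 16 cm version is adequate?

Answer. She must test it, because the guidance comes from juveniles of one other species and 5% has not been shown to be safe. She should swim size-matched barbel in the 16 cm and 25 cm chambers, calibrated individually, with the same increments and definition of fatigue. Her old chamber cannot be the benchmark, as cramped chambers can share a bias. Overhead video also helps. Amplitude flattening while beat frequency rises, repeated surges and retreats, and extra scatter among fish point to confinement. Unusually persistent station holding suggests that the chamber is too short.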